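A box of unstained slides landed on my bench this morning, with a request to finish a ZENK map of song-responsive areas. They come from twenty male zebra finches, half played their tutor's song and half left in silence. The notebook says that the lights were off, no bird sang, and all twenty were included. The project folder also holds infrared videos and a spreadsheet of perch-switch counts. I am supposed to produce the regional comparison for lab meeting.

The perch counts were logged, yet they never affected who was included. That matters because finches can hop vigorously to song in total darkness, and hopping induces ZENK lateral to HVC and RA and around the anterior song nuclei. Pooling all ten listeners could put those areas on my auditory map.

Switches miss steps and wing movements, so I'll score coded, muted videos for both groups, including the hour before each session. Before staining, I'll write down a stillness limit based on resting controls. Only awake, silent birds within it will enter the main comparison, and the movers will get a separate panel.

I should be ready to keep five listeners or fewer, although evidence for that rate is slim and the videos will supply my own. If too few remain, I'll divide the shortfall by the fraction that passed and request that many more, leaving the limit alone.

After staining, induction in cerebellar lobule VI or the anterior striatum of a supposedly still bird will send me back to its footage. My presentation will list every exclusion.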